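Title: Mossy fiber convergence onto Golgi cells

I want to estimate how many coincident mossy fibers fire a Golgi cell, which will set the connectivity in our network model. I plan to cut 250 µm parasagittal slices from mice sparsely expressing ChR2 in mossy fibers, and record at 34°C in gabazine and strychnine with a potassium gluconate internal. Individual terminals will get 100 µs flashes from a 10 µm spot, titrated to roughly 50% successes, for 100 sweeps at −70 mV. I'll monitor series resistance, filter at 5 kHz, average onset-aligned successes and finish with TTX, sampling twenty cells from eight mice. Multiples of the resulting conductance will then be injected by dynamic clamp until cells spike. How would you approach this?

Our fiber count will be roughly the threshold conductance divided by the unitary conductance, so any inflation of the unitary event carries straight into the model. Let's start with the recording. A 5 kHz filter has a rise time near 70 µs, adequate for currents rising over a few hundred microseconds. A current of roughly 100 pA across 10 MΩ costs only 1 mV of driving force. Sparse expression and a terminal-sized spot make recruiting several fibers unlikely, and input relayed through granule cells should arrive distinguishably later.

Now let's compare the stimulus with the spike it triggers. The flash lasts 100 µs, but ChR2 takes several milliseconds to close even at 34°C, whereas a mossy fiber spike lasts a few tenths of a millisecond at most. So can we assume that a barely sufficient flash releases as much as a normally arriving spike? The lingering current could add calcium, or it could depolarise the terminal slowly and blunt the spike. Neither TTX nor a 50% success rate distinguishes these.

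Reasoning stops there, and the rest comes from a limited amount of experimental evidence. Threshold flashes can give delayed, poorly timed successes about the size of miniature currents, while stronger flashes bring the same fiber to its full response. Our unitary conductance could therefore be too small even with failures excluded, and the fiber count double the true value or more. Labs do not all find this, so we should test it at each terminal.

Let's replace the 50% titration with an energy series of about 100 sweeps per level, searching at least 10 ms after each flash. We will build the waveform at the lowest energy where success amplitude and failure rate have levelled off and latency is short and steady. Moving the spot at that energy should abolish the response within about one spot diameter, confirming isolation.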